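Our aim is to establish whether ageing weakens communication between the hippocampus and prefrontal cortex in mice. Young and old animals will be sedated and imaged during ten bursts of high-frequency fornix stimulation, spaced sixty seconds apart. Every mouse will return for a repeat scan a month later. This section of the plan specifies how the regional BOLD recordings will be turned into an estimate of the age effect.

Sessions will be sorted by their first hippocampal response before anything is averaged. In rats, that response long outlasts stimulation about half the time, probably reflecting afterdischarges. Late hippocampal responses are then larger, and prefrontal ones can be weaker. An uneven mixture could thus pass for ageing, even after baseline correction or removal of the first burst.

With age concealed, we will normalize hippocampal traces to their initial baseline, avoid filters that erase sustained elevations, and set a cutoff between the two clusters of recovery times. Each scan gets its own label, applied to all regions, because animals can switch.

Amplitude will be 100 × (signal / baseline − 1), with the preceding 12 seconds as baseline, averaged over bursts five to ten. For each visit and region, we will fit amplitude ~ age × state. State counts and the unsplit comparison will also appear, since an age effect on state could bias within-state estimates.

The rationale rests on small rat groups under medetomidine. We will seek electrophysiological confirmation and leave the mice unsplit if only one pattern appears.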